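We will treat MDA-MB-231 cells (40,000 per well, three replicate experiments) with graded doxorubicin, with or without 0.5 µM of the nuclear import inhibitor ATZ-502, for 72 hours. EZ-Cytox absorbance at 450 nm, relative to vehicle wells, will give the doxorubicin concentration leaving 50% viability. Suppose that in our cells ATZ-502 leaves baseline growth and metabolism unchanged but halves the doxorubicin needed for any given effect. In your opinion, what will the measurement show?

My first question is whether ATZ-502 could lower the signal by itself, since blocking nuclear import can harm cells. Against vehicle wells, that would pull the combination curve down and resemble sensitisation. It would take an appreciable loss of signal to mimic a twofold shift, though, and here baseline growth and metabolism are unchanged. That removes the explanation, and inhibitor-only wells should read about 100%.

Next I wonder about the readout. EZ-Cytox measures tetrazolium reduction, and 40,000 cells grown for 72 hours could become crowded if these are 96-well plates. Cells arrested by doxorubicin can also enlarge and remain metabolically active. Either effect could make the apparent 50% point differ from a true halving of cell number. But if the combination at one dose produces the same biological state as doxorubicin alone at twice that dose, both give the same absorbance. The distortion is shared, so the ratio survives unless saturation is severe enough to obscure the crossing. Keeping colour development within the readable range should prevent that.

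Doxorubicin also absorbs at 450 nm, and this contribution would follow the actual concentration. At around 1 µM, however, I estimate only a few thousandths of an absorbance unit in a well, against a control signal of roughly one. That is too small to move the midpoint meaningfully, and drug-containing blanks would handle the highest doses.

I therefore expect the measurement to show the sensitisation faithfully. The two curves should start at the same level and have the same shape on a logarithmic dose axis, with the ATZ-502 curve shifted left by about 0.3 log units. Provided the doses bracket the crossing, the doxorubicin concentration leaving 50% viability will be about half that without inhibitor. The absolute concentrations will depend on seeding density and assay conditions.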